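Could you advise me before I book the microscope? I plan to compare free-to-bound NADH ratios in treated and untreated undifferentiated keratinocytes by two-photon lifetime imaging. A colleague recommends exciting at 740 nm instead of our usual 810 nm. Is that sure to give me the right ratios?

No, better estimates in cells have yet to be established, but it is the right first move. At 810 nm, expect mean lifetimes about 50% longer than at 725 nm despite convincing fits, likely from keratin being read as bound NADH. Step identical fields through 725, 750, 780, 810 and back to 725 nm at matched power, pulse width and counts, with fibroblasts alongside. Use 740 nm for every group, going shorter if lifetime is already climbing, and collect around 470 nm. Present the ratios as apparent, and test treatment differences by measuring oxygen uptake.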